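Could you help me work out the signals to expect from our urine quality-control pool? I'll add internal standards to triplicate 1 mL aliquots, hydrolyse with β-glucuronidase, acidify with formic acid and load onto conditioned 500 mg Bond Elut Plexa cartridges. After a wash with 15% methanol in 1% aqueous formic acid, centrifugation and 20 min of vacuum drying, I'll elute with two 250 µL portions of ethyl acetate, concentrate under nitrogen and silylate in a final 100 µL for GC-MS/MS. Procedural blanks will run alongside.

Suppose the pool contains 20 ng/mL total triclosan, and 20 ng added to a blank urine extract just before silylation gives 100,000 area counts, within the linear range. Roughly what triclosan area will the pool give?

Let's start with the ceiling. Each 1 mL aliquot contains 20 ng of triclosan, the same amount as our spiked extract. With the same final volume and matrix, complete hydrolysis and recovery would give 100,000 counts. Triclosan is hydrophobic and neutral after acidification, so we expect it to bind strongly to Plexa and stay through the 15% methanol wash.

Now, can we get it off again? Ethyl acetate is a suitable solvent, but we need to compare its volume with the bed. As a rough estimate, 500 mg of porous polymer holds a millilitre or more within and between its particles, and we have just emptied that space by spinning and drying. Our first 250 µL wets the top of the bed, and the second wets a little more. Little or no liquid will emerge. Even if we force some through, triclosan captured near the top has to travel the whole bed, which normally takes a few bed volumes. We have supplied less than one. This elution would suit a cartridge of about 30 mg.

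Could the internal standard rescue us? Labelled triclosan would correct the concentration for a moderate loss, but it cannot restore the raw area. Here it would be stranded too, leaving us with a ratio of two tiny peaks, while the procedural blanks could look reassuringly clean.

So we should expect only a small fraction of 100,000 counts, most likely near background, although the exact area can't be predicted. We should elute with roughly 5 to 10 mL of ethyl acetate, or move to a 30 mg cartridge, and check the volume by collecting successive fractions and comparing spikes added before and after extraction. Once recovery is high, the pool should approach 100,000 counts.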